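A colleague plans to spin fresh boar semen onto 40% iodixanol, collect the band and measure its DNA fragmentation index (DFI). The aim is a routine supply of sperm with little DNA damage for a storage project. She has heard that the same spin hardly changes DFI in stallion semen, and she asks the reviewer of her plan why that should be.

The reason is density. In fresh stallion semen, most dead and DNA-fragmented sperm are denser than 30% iodixanol but lighter than 40%, while most good sperm fall between 20% and 30%. Both kinds therefore float on 40%, and it takes a 30% layer to part them. Boar sperm may band differently, so the plan needs a check.

Dilute gel-free semen 1:1 with warm extender, then 1:1 with 60% iodixanol. Sandwich 2 ml of this 30% mixture between 2 ml of 40% below and 2 ml of 20% above. Spin at 1,000 × g for 20 minutes at room temperature. With stallions, the 20%/30% interface holds just over half the sperm, at about a third of the original DFI.

Compare count, viability and DFI in every band with the unspun boar semen. Should separation or yield disappoint, try single layers from 20% to 60%, choose the lowest that stops nearly all sperm as the cushion, and test lighter layers over it.

She should run this pilot before making any preparation routine.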